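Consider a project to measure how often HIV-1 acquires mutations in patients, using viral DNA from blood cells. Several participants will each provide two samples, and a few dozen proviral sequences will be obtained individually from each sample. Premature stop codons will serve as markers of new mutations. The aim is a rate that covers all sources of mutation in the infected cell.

The largest decision is how to treat host editing. In HIV-1 cellular DNA, APOBEC3 enzymes produce identical stops independently, even among a few dozen genomes. Counting each only once can discard more than half the stops, while pooling all sites hides how unevenly they mutate.

Begin by listing stops with their position, participant, date and surrounding bases. Identify editing sites by signatures such as G-to-A changes at tryptophan codons. Retain every copy at these sites unless there is evidence of common descent, such as shared rare mutations outside editing contexts.

Other repeats call for different reasoning. In acute hepatitis C plasma, a stop can recur across genomes and dates, most plausibly from one mutation, and is counted once per host. Proviral data require a check first. Multiply genomes sequenced by the substitution's typical rate, and merge a repeat that far exceeds this and is limited to one participant. Examine the others separately.

For this project, divide events by stop-producing opportunities within each class of site, and report an editing rate and a non-editing rate, each with its unmerged value.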